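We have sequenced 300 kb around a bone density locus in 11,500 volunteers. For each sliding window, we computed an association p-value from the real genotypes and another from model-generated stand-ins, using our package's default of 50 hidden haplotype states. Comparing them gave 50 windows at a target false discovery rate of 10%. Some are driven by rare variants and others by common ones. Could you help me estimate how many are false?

The natural first answer is 10% of 50, or five, but that may be too low. Your stand-ins are hidden Markov knockoffs, and combining them with marginal p-values can inflate errors among common and rare variants alike. Probably they track nearby causal variants less closely than real null windows do.

First, measure the problem. Plant realistic causal effects in your genotypes to make hundreds of traits, run the full scan, and average the proportion of selected windows containing none of them. Empty selections count as zero. Vary the distance allowed for a hit.

Then switch generators. Cluster near-duplicate variants, regress each variant successively on correlated neighbors beyond its cluster and their available knockoffs, and add permuted residuals, creating five copies jointly. Using ancestry-adjusted −log10(p), rank windows by top score minus the median of the rest. Cut at the deepest rank where (1 + knockoff winners)/(5 × max(1, real winners)) ≤ 0.10, and keep the real winners.

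Repeat the simulation on this version, and multiply by 10% only if it passes.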